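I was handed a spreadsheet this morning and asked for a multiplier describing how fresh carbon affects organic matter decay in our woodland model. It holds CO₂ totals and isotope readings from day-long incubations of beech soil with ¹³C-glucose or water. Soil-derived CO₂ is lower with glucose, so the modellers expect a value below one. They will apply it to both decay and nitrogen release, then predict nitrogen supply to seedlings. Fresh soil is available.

Before fitting anything, I need gross nitrogen mineralisation measured alongside native respiration. Microbes could be living on glucose while digesting organic matter for nitrogen. My multiplier would then cut nitrogen release when it had actually risen, perhaps severalfold. Ammonium concentrations alone won't tell me, because uptake conceals production.

I'll rerun the gas jars with matched sets for pool dilution, mixing in just 3 mg N/kg as 99 atom% ¹⁵NH₄Cl. KCl extracts at 0, 4 and 24 hours, diffused onto acid traps, will give me ammonium-N (M) and its ¹⁵N atom% excess (E). My rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), and I'll compare intervals to check that it is steady.

Then I'll subtract controls from each flux. If respiration drops and mineralisation rises, I'll report decoupling and supply two separate responses. I couldn't call that proof of faster decay, since microbial turnover also yields ammonium. The pattern is known from little evidence, so our soil must decide. Seedling supply will also depend on microbial uptake, and neither number predicts long-term storage.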